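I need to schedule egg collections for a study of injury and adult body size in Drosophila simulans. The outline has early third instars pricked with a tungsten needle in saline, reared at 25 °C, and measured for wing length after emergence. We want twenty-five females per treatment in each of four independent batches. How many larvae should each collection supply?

Allowing for males gives fifty per treatment, but only if every larva comes through. The uncertain step is cutting into a body whose interior presses outward. Wherever that is done, organs may follow the instrument out, and the number treated can be far above the number usable.

In D. melanogaster of this stage, puncture in PBS regularly expels gut and fat body, even with a fine needle. I suspect that simulans will do likewise. If so, my batches would run short, and damaged survivors might become small adults whose size I'd attribute to a simple wound.

The remedy in melanogaster is to puncture under mineral oil. With only qualitative experience behind it and no known mechanism, I can't assume it transfers, so the calendar has to start with a comparison of oil and saline. For the oil group, I'll put 50 µL on about eight parafilm sheets, prick laterally in abdominal segment 7 or 8, and chill the larvae there on ice for ten minutes before feeding them. The saline group gets the same needle and chilling. I'll count protrusions, discard those larvae, and follow the rest to emergence. If oil gives more usable adults, I'll divide fifty by its yield, add a margin, and give every group, unwounded included, the ten cold minutes in oil.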